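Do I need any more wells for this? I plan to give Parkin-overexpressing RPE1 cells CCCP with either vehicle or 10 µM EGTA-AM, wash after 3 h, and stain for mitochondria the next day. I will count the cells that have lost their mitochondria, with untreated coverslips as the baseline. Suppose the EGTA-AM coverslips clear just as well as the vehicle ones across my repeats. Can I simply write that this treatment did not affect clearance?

**Best answer:** Yes, the wells you have are enough for that sentence.

Extra controls matter when a chelator blocks clearance and you want to call the block specific to mitophagy. In your cell line, 10 µM BAPTA-AM strongly blocks clearance but also markedly reduces general autophagic flux. Since mitochondria are removed by autophagy, a general defect can then pass for a specific need for Ca²⁺. Someone asking that question should use 5 µM BAPTA-AM, which inhibits clearance with no detectable flux change, and seek independent evidence for the role of Ca²⁺.

In the outcome you describe, clearance is unchanged, so there is no block for a flux control to explain. It is also the expected outcome for 10 µM EGTA-AM in these cells.

Keep your wording to the treatment you tested. EGTA binds Ca²⁺ slowly and could miss fast, local signals, or it might load poorly, so the result would not show that Ca²⁺ is dispensable.

Run the comparison as planned and, if the groups match, report that 10 µM EGTA-AM did not detectably alter clearance.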